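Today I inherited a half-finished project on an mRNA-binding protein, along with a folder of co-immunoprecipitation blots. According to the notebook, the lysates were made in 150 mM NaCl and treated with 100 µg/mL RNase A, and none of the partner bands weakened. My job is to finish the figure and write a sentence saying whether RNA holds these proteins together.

Writing "RNA-independent" now could mislabel partners whose connecting RNA was simply never cut. Tightly packed messenger particles can survive that much enzyme at ordinary salt, so I need to try loosening them during the digest. I will rerun 150 mM NaCl alongside 450 and 600 mM, each with and without RNase, and divide treated partner/bait by untreated partner/bait. A ratio that drops only at raised salt points to hidden RNA, whereas one that holds throughout favors protein contacts. Wherever salt alone strips a partner, I cannot make either claim.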